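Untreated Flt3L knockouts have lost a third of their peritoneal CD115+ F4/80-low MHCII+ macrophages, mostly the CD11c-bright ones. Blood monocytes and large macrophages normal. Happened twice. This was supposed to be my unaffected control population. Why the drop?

The drop is probably real, because that gate contains dendritic cells as well as macrophages. In the resting peritoneum, the CD115+ CD11c+ fraction is a mixture of monocyte-derived macrophages and apparent conventional DCs, which depend on Flt3L. Selective loss there, with normal monocytes and large macrophages, fits well.

First, split your existing files by CD11c and compare absolute counts per cavity. Preserved CD11c-negative cells alongside depleted CD11c-bright cells and conventional CD115-negative DCs would support this explanation.

For the next run:

- Add intracellular RELMα, with a fluorescence-minus-one control. Within the CD115+ CD11c+ gate, count positive cells as macrophages and negative cells as probable DCs. The loss should fall mainly on the negative cells. Immature macrophages can also lack RELMα, so check that those cells are Ly6C-negative and CD26-high. CD64 does not resolve this subset.
- Use age- and sex-matched littermates, since small macrophage numbers vary with both and can differ between colonies.
- Keep cells on ice and stain promptly to preserve CD115.

If the CD11c-negative or RELMα+ cells also fall against littermates, consider an effect on macrophage development. Mixed chimeras using Flt3 receptor knockout and wild-type marrow would test for a cell-intrinsic requirement, while Zbtb46-GFP would help establish DC identity.

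I would use large macrophages as your unaffected control, adding the CD11c-negative and RELMα+ CD11c+ small macrophages if their counts hold up. Until you can split it, report the CD11c-bright fraction separately as mixed and partly Flt3L-dependent.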